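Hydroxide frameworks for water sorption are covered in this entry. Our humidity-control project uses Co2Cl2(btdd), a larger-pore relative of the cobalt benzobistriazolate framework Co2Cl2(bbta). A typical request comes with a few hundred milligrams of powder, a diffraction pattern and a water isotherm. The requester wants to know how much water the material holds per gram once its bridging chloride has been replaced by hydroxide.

The usual first choice is aqueous KOH. With Co2Cl2(bbta), however, it can yield significant Co(OH)2, probably because concentrated hydroxide detaches cobalt from the linker. The extra solid depresses uptake per gram. Start instead from the ammonia procedure for that framework. Its record across laboratories is mixed, and it may not transfer to btdd, so verify each batch.

1. Desolvate the powder and record its diffraction pattern, so that later damage can be recognized.
2. Take about 20 mg through the steps below before committing the rest. Ammonia can dissolve metals as ammine complexes, so watch for colored filtrates and unexpected loss of solid.
3. Add 1 mL of 1 M aqueous ammonia per mg and leave it for 24 hours at room temperature. This provides a large reserve of base at only about 4 mM hydroxide.
4. Filter and repeat with fresh solution for a total of three soaks. Each change carries chloride away.
5. Soak in room-temperature water for three days, renewing it daily, to remove leftover base. Keep going if the water still tests basic.
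6. Filter, rinse with methanol, and activate to empty the pores. The bbta material takes 12 hours at 160 °C under vacuum, but confirm that yours tolerates this. Store it under nitrogen to keep out moisture and oxygen.
7. Measure chlorine to judge the exchange, and add a soak if much remains.
8. Assess purity separately, because a chloride-free, crystalline sample can still be a mixture. Co(OH)2 reflects near 19°, 32.5° and 38° 2θ with Cu Kα radiation.
9. Compare CHN analysis with values calculated for Co2(OH)2(btdd), since diffraction misses amorphous solids and cobalt fluorescence obscures small peaks. A shortfall in carbon and nitrogen points to inorganic residue or retained water. Resolve it before running the isotherm.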